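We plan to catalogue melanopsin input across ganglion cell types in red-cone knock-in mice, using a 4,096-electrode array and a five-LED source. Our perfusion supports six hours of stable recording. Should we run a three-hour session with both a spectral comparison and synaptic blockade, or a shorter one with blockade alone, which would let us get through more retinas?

Best answer: Rundown is the obvious objection to the longer session, but three hours is well within your stable period.

What matters more is that the shorter plan relies on one output with its own threshold. Inputs below that threshold look absent, however many samples you run. Immunologists meet this when T cells recognise normal tissue and discharge granules but make almost no TNFα, probably because that cytokine needs a stronger stimulus.

Under blockade, melanopsin must produce spikes by itself, and weakly photosensitive cells probably cannot. Your catalogue might contain only a third of the candidates, probably mostly M1. Not every lab finds this, so compare the yields yourself, with melanopsin knockouts to estimate false positives.

Take the longer session and let both tests classify. Before drugs, alternate 10 s melanopsin-high and melanopsin-low steps, ten each, with 80 s dark intervals. Match them for both cone opsins and make both rod-saturating. Require more firing to the high spectrum in the last 5 s without a similar increase in the first 0.5 s. Then apply blockers, and accept cells passing either test, as the groups may barely overlap.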